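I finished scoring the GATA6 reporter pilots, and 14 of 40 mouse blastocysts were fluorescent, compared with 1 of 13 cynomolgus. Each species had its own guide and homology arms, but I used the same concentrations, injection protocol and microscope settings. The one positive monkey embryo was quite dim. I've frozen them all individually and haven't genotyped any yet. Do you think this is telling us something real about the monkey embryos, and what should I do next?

I wouldn't read it as a species difference yet. The gap between 35% and 8% is suggestive, but Fisher's exact test gives a p value of roughly 0.08, and species is confounded with guide and donor. My best bet is lower knock-in efficiency, from a weaker guide or mismatches between the arms and your animals. If you injected at the two-cell stage, suspect that too, since it raises knock-in in mice but appears to lower it in cynomolgus. Next would be a correct insertion that is hard to see, because of mosaicism or scoring too early. GATA6 is expressed in monkey blastocysts, so a working reporter should be detectable.

Genotype before injecting more. Whole-genome amplify all 13 monkey embryos, with a few positive and negative mice as controls, practising on the mice first. Run both junction PCRs and sequence an amplicon across the cut site, remembering that allele dropout can hide an insertion.

Mostly unedited alleles point to the guide, so screen two or three others as RNPs in cynomolgus cells. Plenty of indels without insertions point to the donor or repair, so check the arms against parental DNA. If you injected monkey embryos after cleavage, switch to pronuclear zygotes, keeping a few at your old stage because the benefit is uncertain at GATA6. If insertions stay rare, try transient POLQ knockdown with CasRx to reduce competing end joining. Correct insertions in dark embryos point to expression or detection, so check the reading frame, image later and co-stain fresh embryos for GATA6 and the reporter.

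Treat the dim embryo as unconfirmed until it has junctions, and include uninjected monkey embryos next time to measure autofluorescence.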